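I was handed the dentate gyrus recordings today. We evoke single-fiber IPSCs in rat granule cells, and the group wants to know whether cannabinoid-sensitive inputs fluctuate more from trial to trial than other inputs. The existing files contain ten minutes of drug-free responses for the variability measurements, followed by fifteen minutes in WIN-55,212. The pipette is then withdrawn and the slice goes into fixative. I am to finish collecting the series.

Does that long exposure cost me anything? It would if I needed the input back for another drug, because WIN lingers in tissue. In that case I would try 1 µM for two minutes with rapid flow and confirm recovery in plain solution.

But my variability data come before WIN, and only fixation comes after it. Poor washout cannot touch either. I will keep the fifteen minutes, which also gives me more sweeps to average, and classify each input by comparing its plateau mean with baseline, counting failures in both.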